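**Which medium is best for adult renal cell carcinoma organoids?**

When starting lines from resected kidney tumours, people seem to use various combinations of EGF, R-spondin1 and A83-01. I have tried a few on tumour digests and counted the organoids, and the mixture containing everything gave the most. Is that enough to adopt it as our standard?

**Best answer**

Picking the highest count could mean picking the medium that best grows stray normal kidney cells. They benefit from R-spondin1 and A83-01, which carcinoma cells can usually spare. Start without that pair, but retain EGF, even if VHL mutations suggest otherwise.

To check, culture tumour and adjacent kidney separately from equal cell numbers, removing one ingredient at a time. Calculate each sample's two-week count relative to its count with everything present. Discard ingredients whose absence hurts only the normal cultures. This doesn't guarantee purity, so follow tumour mutations as you passage.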